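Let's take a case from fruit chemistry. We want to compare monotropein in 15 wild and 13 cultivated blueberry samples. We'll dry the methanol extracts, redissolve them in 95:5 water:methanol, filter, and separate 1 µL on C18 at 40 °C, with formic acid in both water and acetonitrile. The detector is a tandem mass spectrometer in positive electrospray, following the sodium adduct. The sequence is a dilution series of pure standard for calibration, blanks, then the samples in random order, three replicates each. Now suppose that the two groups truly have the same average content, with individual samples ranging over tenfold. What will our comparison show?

To produce a false difference, something in your procedure would have to treat wild and cultivated fruit differently. With a tenfold spread and these group sizes, I roughly estimate that the bias would need to approach 1.5-fold to stand out from the variation among samples.

The preparation is unlikely to do that. Monotropein is non-volatile, dissolves well in methanol and water, and should adsorb little to the filter. Its brief exposure to dilute formic acid at 40 °C is mild and is shared by all samples.

The sodium adduct deserves more thought, because its sodium comes incidentally from glass, solvents and fruit, while formic acid favours the competing protonated ion. Early-eluting sugars and acids can also suppress the signal, so pure standards may give biased absolute amounts. Randomisation would not remove a consistent matrix difference between groups, but both are blueberry extracts, the injection is only 1 µL, and a difference as large as 50% seems unlikely. Spiking a few extracts from each group would check this.

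Response may also drift after calibration as the source gets dirty or the sodium supply changes. Even a drift of 10–20% would be spread across both groups by your random order and would be small beside the tenfold range.

You should see widely scattered, overlapping values and most likely no significant difference between wild and cultivated fruit, with the high and low samples clearly distinguished. The observed means may differ by 20–30% through sampling alone, so this would not exclude a modest real difference.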